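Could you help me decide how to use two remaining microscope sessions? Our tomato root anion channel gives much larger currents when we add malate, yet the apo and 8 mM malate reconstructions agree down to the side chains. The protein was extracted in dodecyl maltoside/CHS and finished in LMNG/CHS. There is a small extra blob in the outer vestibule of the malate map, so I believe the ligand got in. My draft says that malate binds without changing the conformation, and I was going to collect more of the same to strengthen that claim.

I would spend both sessions on protein that has never met cholesteryl hemisuccinate (CHS). Its sterol can sit in a lateral opening of the pore and put its succinate on the arginines that coordinate malate, apparently favoring a lipid-plugged channel. It accumulates in micelles, so millimolar malate may not displace it. More images of that sample would carry the same bias.

1. Reopen your maps today. Look for a path from the membrane to the ligand site, and for sterols whose head groups reach it. Without such a path, my concern is much weaker. Your vestibule blob does not exclude competition at another site.

2. Repeat your dodecyl maltoside extraction and LMNG exchange with CHS omitted throughout and nothing else altered. This is the essential change. Use one session for apo protein and one for 8 mM malate, or you will confuse adding ligand with removing additive.

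3. Run classification in C1, masking around the pore and lateral openings, equally thoroughly for all four datasets. Keep minor classes. Judge them by side chains and pore contents, since losing a plug may shift the backbone by only about 1 Å RMSD.

4. Assign leftover densities. LMNG tails run to about ten carbons, so 16–18 points toward phospholipid. Send a lipid extract for tandem mass spectrometry, which establishes presence but cannot give position.

5. Profile each pore twice, with the lipids modeled and deleted. If the radius clears the roughly 1.8 Å needed by bare chloride only after deletion, the obstruction is a plug.

6. Mutate the proposed contacts and patch the mutants. Simulate any wide class under voltage before suggesting that it conducts.

Change the draft to "No malate-dependent conformational change was detected in the presence of CHS." My explanation is inferred from overlapping sites in a single channel, and lipid gating in native membranes is unproven. Should the new structures match the old ones, we will pursue bilayers and voltage.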